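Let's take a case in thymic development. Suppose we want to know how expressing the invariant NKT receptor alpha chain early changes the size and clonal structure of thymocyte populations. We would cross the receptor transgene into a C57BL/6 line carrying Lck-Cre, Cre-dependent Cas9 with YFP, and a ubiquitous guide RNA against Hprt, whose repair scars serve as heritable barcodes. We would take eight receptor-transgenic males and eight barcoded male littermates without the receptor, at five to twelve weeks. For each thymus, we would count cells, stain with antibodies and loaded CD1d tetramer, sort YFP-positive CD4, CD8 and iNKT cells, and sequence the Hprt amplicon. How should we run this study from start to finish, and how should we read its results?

Lck-Cre switches on Cas9 and YFP in double-negative thymocytes, and repair of the Hprt cut leaves a scar that descendants inherit. Hprt is X-linked, so each male cell carries one barcode. Might Cre, cutting or Hprt loss itself disturb development? Any such burden falls on both groups, and it would have to interact strongly with the receptor to mislead us. Thymocytes tolerate Hprt loss well and the cut is a single brief event, so the barcoded littermates are the right control.

We match ages closely, since the thymus shrinks over this range, and process littermates together. We count each thymus, stain, and gate live YFP-positive singlets, setting the tetramer gate with an unloaded control. We take iNKT cells first so that they do not enter the CD4 or CD8 fractions. We then record sorted numbers, amplify Hprt alongside unedited DNA, sequence to equal depth, and remove wild-type reads and errors.

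Treating each mouse as one replicate, we compare absolute cell numbers, barcode richness at matched sampling, evenness and sharing between populations, giving little weight to common scars that arise repeatedly. We expect more iNKT cells and probably fewer conventional cells in transgenic mice. More iNKT cells with proportionally more barcodes would indicate recruitment of more precursors, whereas more cells with similar barcode numbers would indicate greater output per precursor. We can attribute either change to the receptor transgene.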